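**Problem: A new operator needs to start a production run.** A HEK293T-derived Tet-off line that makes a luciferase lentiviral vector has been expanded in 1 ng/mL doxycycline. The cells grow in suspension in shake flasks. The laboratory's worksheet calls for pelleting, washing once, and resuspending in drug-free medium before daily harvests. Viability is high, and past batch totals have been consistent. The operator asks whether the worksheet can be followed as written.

Washing is a concern when Tet-off 293T producers grow as a weakly attached layer that must last through a week of harvests. There it tends to lower cumulative yield and increase variation, probably by loosening the layer, so a plain drain and refill is preferred at this doxycycline dose.

These cells grow in suspension. They have no attachment to lose, and the batch records give no reason to change the routine. Follow the worksheet, including its wash.

1. Pellet the cells at the gentle speed established for the line, and remove the supernatant.
2. Resuspend them in warm, doxycycline-free medium and pellet them again.
3. Remove the wash and resuspend at the usual production density in fresh drug-free medium.
4. Return the flasks to the shaker and harvest on the normal schedule.

Count viable cells after the final resuspension, as after any centrifugation, to confirm that the pellet was recovered. Record infectious titer and volume at each harvest, add up their products, and check that the batch falls within its usual range.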